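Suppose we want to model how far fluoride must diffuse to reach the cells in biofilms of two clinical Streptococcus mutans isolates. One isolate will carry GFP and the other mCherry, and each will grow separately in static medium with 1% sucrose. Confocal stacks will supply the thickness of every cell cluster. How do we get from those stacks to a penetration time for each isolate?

Image each labeled strain beside its unlabeled parent, and take geometry only from strains that match. The reason follows from how the estimate is built.

Diffusion time scales as L²/D, where L is distance and D is the effective diffusion coefficient. Doubling L therefore quadruples the answer.

L, in turn, is measured on a transformant. Under these conditions, one isolate can spread as a lawn with a GFP construct and clump with an mCherry construct. Whether the protein itself is responsible is unsettled.

Thus, observed difference = isolate difference + difference between labeling effects. One color per isolate cannot separate those terms, but the parents supply the missing reference.

Grow each strain and its parent in three independent antibiotic-free cultures, adding the labeled strain under selection if you will use it. Confirm fluorescence, since plasmid loss could conceal a change, and image at least five sites per sample with a shared stain. If a strain consistently differs, try the other reporter and recheck. Calculate penetration times from strains that match within replicate variation.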